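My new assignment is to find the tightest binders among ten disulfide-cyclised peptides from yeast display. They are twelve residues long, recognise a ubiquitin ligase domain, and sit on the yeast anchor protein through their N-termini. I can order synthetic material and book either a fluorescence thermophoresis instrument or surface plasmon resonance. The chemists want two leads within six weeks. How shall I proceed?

The quick route is one fluorescent version of each, but then every verdict would rest on an altered molecule. On something this small, added charge or greasy bulk can make or break contacts. I remember that even an antibody can lose selectivity when a short peptide cargo binds cells on its own account.

My cargo would be the dye. Stickiness could flatter a poor hit, while obstruction could lose me a good one. I'm tempted by the N-terminus, since it already held a protein, but that argument fails for phage. A C-terminally displayed bicyclic peptide can look micromolar with fluorescein at that end and nanomolar with it moved or omitted. Whether my yeast hits behave that way needs checking.

I'll order all ten unlabelled and rank them by surface plasmon resonance, which makes comparing dye positions unnecessary for choosing leads. If we later want thermophoresis probes, I'll label the winners at each end separately and accept only versions within a few-fold of the unlabelled Kd.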